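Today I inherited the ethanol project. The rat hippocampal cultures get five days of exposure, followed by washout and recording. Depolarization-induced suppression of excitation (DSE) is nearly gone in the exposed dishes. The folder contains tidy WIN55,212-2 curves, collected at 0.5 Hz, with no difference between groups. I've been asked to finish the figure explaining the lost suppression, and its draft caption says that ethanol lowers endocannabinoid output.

Can I defend that caption? I can't yet. WIN is efficacious enough that badly compromised CB1 could still give the same EC50 and ceiling, probably thanks to spare receptors. I need the natural ligand and a partial agonist.

I'll start sister cultures on 2-AG at 0.1–10 µM, extending to plateau, and THC at 0.01–1 µM. The old stimulation rate could blunt THC's effect, so I'll drop to 0.1 Hz. Other groups have had mixed results with this distinction, which means I should check it here by repeating WIN at that rate too.

I'll plot 100 × (1 − drug amplitude/baseline amplitude) and compare logistic fits, falling back on two-way ANOVA across shared concentrations if THC barely acts.

Should 2-AG falter, I'll retry a submaximal dose with 1 µM JZL184 to address breakdown, watching for prolonged DSE. Separate applications of 30 nM capadenoson and 10 nM cyclopentyladenosine will show whether A1 signaling suffers too.

If 2-AG and THC both weaken, my caption becomes "reduced CB1 function." I'll favor supply only if all three cannabinoids behave normally.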